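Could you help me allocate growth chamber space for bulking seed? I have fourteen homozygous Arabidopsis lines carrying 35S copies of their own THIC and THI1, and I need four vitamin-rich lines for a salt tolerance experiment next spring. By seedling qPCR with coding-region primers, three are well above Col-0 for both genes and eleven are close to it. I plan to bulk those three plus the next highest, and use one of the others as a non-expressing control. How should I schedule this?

Keep all fourteen until you have measured their vitamin, because your intended control could be rich in thiamin. Your primers count native and transgenic RNA together. In double overexpressors, both totals can look normal while free thiamin rises more than tenfold, apparently because the native copies are turned down. This includes THI1, although it lacks the riboswitch that represses THIC.

Schedule the work in this order.

1. Sow every line with Col-0, and harvest RNA and metabolites from the same plates at one time of day.
2. For each gene, add an assay for a transcribed region unique to the construct. Confirm that Col-0 is negative, and calibrate to a weak, confirmed overexpressor.
3. Measure free thiamin, its monophosphate (TMP) and its pyrophosphate (TPP) by LC–MS/MS. Their molar sum is total B1, which should match thiamin in a phosphatase-treated half of the extract.
4. Bulk four expressing lines, chosen on both free thiamin and total B1.

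Accept a non-expressing control only if it lacks transgene transcripts and has wild-type metabolites. Otherwise, use Col-0.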